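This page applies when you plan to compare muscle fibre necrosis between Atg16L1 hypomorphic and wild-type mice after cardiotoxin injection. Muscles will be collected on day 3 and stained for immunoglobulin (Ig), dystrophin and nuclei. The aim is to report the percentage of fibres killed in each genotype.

1. Survey whole sections from every group. In young male hypomorph tibialis anterior, most fibres away from the lesion take up Ig, which does not happen in wild-types. The evidence is pictures without counts, so judge the extent yourself.
2. Tally Ig-positive fibres as leaky when size and shape are normal, nuclei are peripheral and infiltrate is absent. They probably survive, since the region is Ig-free with sarcolemmal dystrophin by day 6.
3. Tally damaged fibres within the infiltrated lesion as necrotic. Expect roughly fivefold the wild-type density in mutants.
4. Do not let displaced dystrophin decide, because both classes show it. Run a secondary-only control, as endogenous Ig could add signal.
5. Inspect the same region in a second cohort on day 6. Full-sized, Ig-negative fibres with peripheral nuclei and restored dystrophin indirectly support survival.
6. Compare any small, centrally nucleated fibres with uninjured mutants, which can have them anyway. Stain for embryonic myosin to confirm that an excess reflects regeneration.
7. Leave the leaky tally out of necrosis if the region is intact, and include it if the region was replaced.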